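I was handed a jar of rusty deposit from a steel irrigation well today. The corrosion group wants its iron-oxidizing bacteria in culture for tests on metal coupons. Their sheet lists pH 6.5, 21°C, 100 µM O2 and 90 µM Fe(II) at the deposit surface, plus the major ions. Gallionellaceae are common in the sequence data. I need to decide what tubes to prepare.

Where will the cells actually sit? In a soft gel over FeS, they would form a band with much less oxygen and iron than the well offers. In liquid, their own rust will drag them down, and a flat FeS plug would leave them practically anoxic. I need a patch of floor without FeS.

So I'll cast a plain 0.5% agarose base, tip the tube to 45°, and set 0.5–0.8 mL of FeS in 1.3% agarose on just one side. The uncovered base becomes a shelf. Over it goes 4 mL of liquid, made up to the well's major ions, pH and alkalinity instead of our stock recipe.

I'm tempted to lower the headspace oxygen to the well's level, but the bottom would probably get too little. I'll begin with air. For two weeks I'll take microelectrode and colorimetric readings at the shelf in cell-free tubes, aiming near 100 µM O2 and 90 µM Fe(II) by altering plug size or depth. The design has little history beyond one spring, so I'll also check that whatever grows resembles the deposit's community.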